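A short peptide can hold an enzyme on zeolite, a porous mineral, through ordinary washes. Yet after mild chemical crosslinking, much of the enzyme still comes off in a releasing solution. Unless someone assays the liquid, the particles' lost activity looks like inactivation.

Dark gaps in fluorescent gelatin can mislead too. They are scored as digestion by cancer cells, but some treated cells tear the coating, probably by pulling harder, and inflate the score. In both assays, material that has moved is recorded as destroyed.

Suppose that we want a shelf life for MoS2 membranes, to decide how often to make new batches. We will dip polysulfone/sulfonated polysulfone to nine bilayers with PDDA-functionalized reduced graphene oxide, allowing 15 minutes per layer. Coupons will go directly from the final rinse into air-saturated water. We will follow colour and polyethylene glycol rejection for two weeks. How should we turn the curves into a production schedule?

This design reads chemical stability from whatever remains on a surface. Wherever adhesion is marginal, physical loss adds to apparent decay. Our coating, like the enzyme, has survived only its preparatory washes, and a bare patch would be as ambiguous as a gap in gelatin. We could blame oxidation, underestimate shelf life and remake batches needlessly.

Never-dried MoS2 coatings can peel from this support in water. The remedy here needs no crosslinker, as partial drying prevents visible detachment, probably by drawing film and support together.

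1. After the final rinse, dry the coupons at 60 °C for 10 minutes. Avoid full dehydration, which costs the support its permeability.
2. Immerse them, and measure starting rejection. Expect about a fifth less permeability than without drying.
3. At each sampling, look for floating brown film and bare patches before attributing any decline to oxidation.
4. Base the schedule on coupons whose coating remains attached.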